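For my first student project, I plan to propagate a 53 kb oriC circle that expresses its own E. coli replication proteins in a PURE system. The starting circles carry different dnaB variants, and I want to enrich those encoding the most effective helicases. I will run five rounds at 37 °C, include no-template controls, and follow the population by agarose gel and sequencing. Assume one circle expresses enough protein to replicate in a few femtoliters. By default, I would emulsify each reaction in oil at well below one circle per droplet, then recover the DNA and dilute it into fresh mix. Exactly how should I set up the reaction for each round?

I need each helicase to copy the circle that encoded it. In bulk, DnaB would be shared, and poor variants would replicate at the expense of good ones. Droplets prevent that, and a soluble hexamer should not cross the oil. At a mean occupancy of 0.1, only about 5% of occupied droplets hold multiple circles, which is tolerable.

Could isolation starve a circle of protein? By my assumption it will not in a few femtoliters, so I need droplets about 2 µm across, or 4 fL. That puts the input near 40 pM, roughly 1.5 ng/µL. Making such small droplets could shear some DNA, but supercoiled circles are compact, and breakage should cost yield without favoring a dnaB allele. Short oriC deletion products should also be contained, since they cannot replicate alone without the missing genes, and my gels would reveal them.

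I am still assuming that a better helicase leaves more copies. One circle in 4 fL is already 0.4 nM, and each copy consumes 106,000 nucleotides. If the mix contains, say, 100 µM of each dNTP, a droplet can make only about nine copies. With a long incubation, fast and mediocre helicases could both hit that ceiling. I would see healthy amplification while selecting for little beyond being functional. The exact ceiling depends on my recipe, but it is low enough to govern when I stop.

So I will keep the emulsion. Each round, I will add purified circles at about 40 pM to ice-cold PURE replication mix, emulsify immediately in oil and surfactant to roughly 2 µm droplets, and incubate at 37 °C beside the no-template control. One initial time course will set a stopping time well before yield plateaus, since saturation is the main remaining risk to selection. I will then chill and quench, break the emulsion, gently purify the DNA, sample it for gel and sequencing, and dilute back to 40 pM in fresh mix.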